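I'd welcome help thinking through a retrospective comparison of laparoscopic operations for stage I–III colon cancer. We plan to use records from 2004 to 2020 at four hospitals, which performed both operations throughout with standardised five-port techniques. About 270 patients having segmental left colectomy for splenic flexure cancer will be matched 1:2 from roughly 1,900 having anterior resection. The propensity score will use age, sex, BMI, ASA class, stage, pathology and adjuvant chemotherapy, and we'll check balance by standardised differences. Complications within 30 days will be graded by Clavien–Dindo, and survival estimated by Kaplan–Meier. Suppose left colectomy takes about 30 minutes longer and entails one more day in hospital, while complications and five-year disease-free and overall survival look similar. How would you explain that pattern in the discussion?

My first thought is about the 17 years, during which growing experience and enhanced recovery probably shortened operations and admissions. To manufacture a difference, though, the operations would need to be unevenly distributed over time. If stays fell by roughly three days between early and late periods, explaining a whole day would require about a 33 percentage point difference in the share of early cases. With the same hospitals performing both operations throughout by standardised techniques, that seems unlikely, and tabulating operation year would check it.

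I also wonder how much "similar" can bear. With about 270 and 540 patients, I estimate uncertainty of roughly six or seven percentage points either way in the five-year survival difference. That argues against a large disadvantage without establishing equivalence.

I would explain the pattern as a technically more demanding operation with comparable observed safety and cancer control. Splenic flexure resection requires mobilisation near the spleen and pancreas, handling of variable left and middle colic vessels, and often an extracorporeal anastomosis, whereas anterior resection follows a more familiar sequence ending in transanal stapling. That plausibly accounts for 30 minutes. The extra day could reflect slower bowel recovery or more cautious feeding, neither of which need register as a complication, though I would offer these as hypotheses. Similar survival makes sense because, after adequate resection, prognosis depends mainly on stage, tumour biology and adjuvant treatment, which the matching largely addresses.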